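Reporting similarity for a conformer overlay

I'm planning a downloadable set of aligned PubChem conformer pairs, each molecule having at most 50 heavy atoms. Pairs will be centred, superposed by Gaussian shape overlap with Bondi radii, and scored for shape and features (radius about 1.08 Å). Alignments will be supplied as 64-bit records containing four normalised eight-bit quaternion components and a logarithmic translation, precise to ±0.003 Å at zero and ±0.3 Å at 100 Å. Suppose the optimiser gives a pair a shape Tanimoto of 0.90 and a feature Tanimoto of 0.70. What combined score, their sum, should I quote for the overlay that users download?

If a user rescored my download and got much less than I quoted, where would I look? The optimiser's checks precede encoding, so rounding is the step they cannot see.

Eight bits across −1 to 1 give quaternion steps of about 0.008. After renormalisation, that means a rotation error of roughly half a degree, and about one degree at worst. An atom 4 Å from the centre moves roughly 0.03 Å, while the tip of an extended molecule, 10 Å out, moves about 0.1 Å. Because the pairs are centred, translations will be small, with errors around 0.01 Å or less. The coarse precision at 100 Å never comes into play.

To lose something like 0.1 from the sum, I would need typical displacements of a few tenths of an ångström, around ten times what I expect. Shape is at its optimum, so small errors affect it only to second order, probably by about 0.001. Features are narrower and need not be at their own optimum, so they could change by roughly 0.01, in either direction. But 0.03 Å is still tiny beside a 1.08 Å radius, and any systematic loss should be only a few thousandths.

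I would quote 1.60, from 0.90 plus 0.70, on the scale of 0 to 2. The downloaded overlay should reproduce that to roughly 0.01, occasionally a little worse for very elongated molecules, so compression needs no correction.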